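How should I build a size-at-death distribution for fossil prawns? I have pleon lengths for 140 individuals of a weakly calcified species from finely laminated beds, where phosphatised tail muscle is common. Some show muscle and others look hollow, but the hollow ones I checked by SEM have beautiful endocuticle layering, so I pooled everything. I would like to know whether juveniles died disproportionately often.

Assemblages like yours accumulate from two sources: each prawn sheds many shells while growing, and dies once. Moults left in your histogram turn sizes that animals survived into apparent deaths, which can create a false juvenile peak.

Your SEM check does not remove them. The expectation that moults lose their layering comes from thick lobster shell, whereas a prawn's cast can keep even its fine inner laminae. This rests on little material and has no known error rate, but it means layering cannot make a hollow specimen a likely carcass.

Check bed by bed that muscle is routinely preserved in comparable prawns, including small ones. Accept specimens with muscle as carcasses. Illuminate hollow ones at 365 nm and collect spectra through a 410 nm long-pass filter from several spots of about one square millimetre. Scale each to its maximum and compare with your deposit's muscle and cuticle. Well-exposed bodies showing only cuticle are moults, particularly if just the carapace is gone and burial was calm and fast.

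Plot carcasses alone, and report the unresolved specimens in each size class.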